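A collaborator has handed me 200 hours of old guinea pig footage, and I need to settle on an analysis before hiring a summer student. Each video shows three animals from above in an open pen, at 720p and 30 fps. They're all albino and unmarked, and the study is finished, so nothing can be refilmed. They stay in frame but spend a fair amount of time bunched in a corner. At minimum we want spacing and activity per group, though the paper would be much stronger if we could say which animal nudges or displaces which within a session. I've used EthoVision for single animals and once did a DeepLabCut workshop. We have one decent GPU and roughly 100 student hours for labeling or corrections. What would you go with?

I'd make group spacing and activity the committed analysis, using multi-animal DeepLabCut, and have the student hand-score nudges and displacements in a sample. Three unmarked albinos will swap identities in huddles, and 100 hours won't cover correcting 200 hours of video.

Mean pairwise distance, time huddled and overall movement don't need lasting identities. Label the nose, ears, mid back and rump in 400 to 600 frames across sessions, including plenty of crowding. Points will still drop out during contact, and more labeling barely helps. Treat unresolvable pileups as huddled, since dropping them would inflate spacing. EthoVision's pixel change activity measure is a useful check that still works in a huddle.

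Before hiring, try idtracker.ai on two or three typical sessions. It learns individual appearance while animals are apart and can recover identities after contact, so it's your best chance at who displaces whom. Check about 50 huddle exits against cases you can follow by eye, and time the run, since one GPU could need weeks for everything.

- If identities hold at roughly 95% of exits or better, use them to assign actor and recipient for encounters in the open, marking ambiguous ones as unknown.
- If the software fails but a person can follow the animals, score a fixed window, perhaps ten minutes, from a balanced subset of sessions in BORIS.
- If neither works, report nudge and displacement rates per group and drop individual rankings.

If swaps are few enough to correct in your sample, you may also get better poses during contact. Draw the corrected identities onto the video as colored dots, then train and run a single-animal DeepLabCut project on those videos, with separate parts per animal (red_nose, blue_nose) and roughly 600 labeled frames. This mode predicts every point, so it can recover more in crowds, but it also guesses at buried ones. Check it against held-out, hand-labeled contacts before moving student hours to it.

I'd budget about 25 student hours for labeling, 15 for validation, 50 for behavior scoring and 10 for training and reliability checks. At three to five times real time, that buys only 10 to 17 hours of scored footage, so choose the sample in advance and double-score some yourself.

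Even good tracking won't reliably tell you who nudged whom inside a pile, so limit that claim to visible encounters within a session. Keep the group as your unit of replication, and ask your collaborator now which videos show the same trio.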